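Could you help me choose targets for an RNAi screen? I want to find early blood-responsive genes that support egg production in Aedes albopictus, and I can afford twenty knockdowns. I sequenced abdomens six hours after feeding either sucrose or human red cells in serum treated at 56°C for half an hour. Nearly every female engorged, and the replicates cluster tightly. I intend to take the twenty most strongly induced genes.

Hold off on ordering, because your ranking describes a processed meal. Heating serum can change the expression of hundreds of mosquito genes, mostly lowering it, including genes for oogenesis and lipid metabolism. Your best targets could be missing, however well the females fed.

Obtain serum that has never been heated and split each donor's supply. Treat one half at 56°C for 30 minutes, keep the other fresh or promptly frozen, and check complement activity by hemolysis assay. Mix each 1:1 with a shared batch of washed red cells. Feed these and sucrose in parallel, starting with at least four pools of five abdomens each. Sample at six hours and preferably later too.

Rank candidates by unheated versus sucrose, with confidence intervals, since that best approximates a bite. Unheated versus heated shows which responses heating alters, while heated versus sucrose should resemble your current list. Confirm the shortlist by RT-qPCR. The evidence on heating is narrow, so let these contrasts tell you how much it matters in your colony.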